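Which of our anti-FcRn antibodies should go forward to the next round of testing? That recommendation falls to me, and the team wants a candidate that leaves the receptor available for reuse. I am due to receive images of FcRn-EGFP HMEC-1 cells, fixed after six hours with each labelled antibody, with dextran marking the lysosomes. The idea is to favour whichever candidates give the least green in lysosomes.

I should request permeabilized, LAMP-1-stained samples before ranking anything. In this system, lysosomes containing dextran and antibody can show no GFP after fixation, even in neutral buffer, while the stained preparation reveals receptor in late compartments. Our proposed ranking could thus reward an antibody that sends FcRn exactly where we don't want it. The reason could be retained acid or the wider reach of LAMP-1, but my choice doesn't depend on resolving that.

For each candidate I'll ask for 15 minutes in 3.4% paraformaldehyde and 20 minutes in 0.25 mg/mL saponin in neutral PBS, both at room temperature. Staining will use 10 μg/mL anti-LAMP-1, then a fluorescent secondary in the same saponin concentration, chosen so that it won't bind our candidates. Imaging will be in neutral buffer, with no-antibody and untransfected controls.

I'll mark down candidates that increase receptor in late endosomes/lysosomes. Darkness alone won't earn any of them the description "recycles", so I'll advance those that also leave receptor visible on recycling tubules and the plasma membrane.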